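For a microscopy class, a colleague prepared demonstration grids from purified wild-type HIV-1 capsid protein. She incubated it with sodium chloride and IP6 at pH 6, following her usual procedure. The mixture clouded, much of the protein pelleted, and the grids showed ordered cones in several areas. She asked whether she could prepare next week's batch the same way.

She can. Chloride becomes a concern with HIV-2 capsid protein, which typically fails to assemble even in 3 M NaCl with IP6 and calls for 1 M glutamate, at pH 7.0 for cones and tubes. Her protein is from HIV-1, which forms cones in the acidic chloride buffer she used, and her images confirm that it did. There is no reason to change either salt or pH. Assembly results are not uniform across laboratories, so she should repeat her recipe and look at one fresh grid before class.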